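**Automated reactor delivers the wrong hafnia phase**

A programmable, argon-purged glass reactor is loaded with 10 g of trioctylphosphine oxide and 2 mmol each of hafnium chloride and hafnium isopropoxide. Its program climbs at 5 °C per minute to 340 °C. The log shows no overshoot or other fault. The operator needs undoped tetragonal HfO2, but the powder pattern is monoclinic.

Move the precursor charge to the end of the heating program. Gradual warming of the full mixture gives monoclinic rods, probably because nucleation starts below the setpoint.

Run the program with only the degassed solvent inside. Once the liquid reads 340 °C, drop in both solids, premixed dry in a glovebox, as a single portion. Stir hard, maintain an argon counterflow, use a shield, and vent the flammable, corrosive vapors into a hood. Expect tetragonal dots, and verify them by diffraction. If the reactor is rated for 390 °C, charging there gives the same phase with slightly smaller particles.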